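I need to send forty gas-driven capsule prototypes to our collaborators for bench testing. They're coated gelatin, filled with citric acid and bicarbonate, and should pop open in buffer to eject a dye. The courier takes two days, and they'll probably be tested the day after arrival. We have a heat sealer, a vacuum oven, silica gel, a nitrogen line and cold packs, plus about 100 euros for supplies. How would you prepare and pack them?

I'd fill them in dry air without drying the acid, heat-seal them in foil laminate pouches, five to a pouch, and ship at ambient temperature in an insulated box. The aim is to keep humidity away from the powder without drying the gelatin until it cracks. Pouches, tubes, a hygrometer and a simple temperature logger should fit your budget.

- Fill as close to dispatch as you can, with the coating fully cured. Mix, fill and seal in a large clear bag purged with nitrogen to 15 to 19% relative humidity.

- Keep your proven powder preparation. If you use citric acid monohydrate, don't dry it or switch to anhydrous, because its water helps drive the reaction. Wet gelatin appears to weaken with time, so a slower capsule can open at much lower pressure and eject the dye poorly.

- Keep shells and finished capsules out of the vacuum oven, which makes gelatin brittle. Avoid heating the bicarbonate too, since it can decompose.

- Put each capsule in a numbered, padded tube to protect the coating, and record its weight. Cap the tubes and tape the pouches shut inside the bag, then promptly heat-seal without vacuum.

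- Leave out the silica gel, which can make the shells brittle.

- Skip the cold packs, which invite condensation and cracking, unless you expect temperatures above 30 °C. In that case, use wrapped, cool ones, aiming for 15 to 25 °C.

Ship on Monday for testing on Thursday, with ten spares if possible. Burst pressure should hold for about three days, though opening may be slower. Ask your collaborators to let the pouches reach room temperature, open each just before use and set aside any cracked, tacky or swollen capsules. Include the buffer recipe, temperature, expected opening time and a video of a good run.

Test five on dispatch day and keep five identically packed to test when they do, which separates ageing from transit damage. Shelf life may differ with your coating, so if you have time, rehearse with a pouch on your bench for three days first, checking opening time and dye throw. Should those fail, send coated shells and separately sealed, preweighed powders for filling and sealing on site.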